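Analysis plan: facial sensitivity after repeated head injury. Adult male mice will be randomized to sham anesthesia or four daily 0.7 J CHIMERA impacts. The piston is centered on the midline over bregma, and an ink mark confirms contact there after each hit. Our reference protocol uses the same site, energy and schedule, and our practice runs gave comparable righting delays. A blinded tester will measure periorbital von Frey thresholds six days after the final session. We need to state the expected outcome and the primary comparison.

Facial thresholds fall when head impacts sensitize the trigeminal system, whereas righting slows because consciousness is briefly lost. The two can separate when the piston lands a few millimeters ahead of bregma, and a forecast borrowed from a bregma protocol then overstates the pain effect. Our contact point is confirmed at bregma, as in the reference, so that protocol is a sound guide. We predict a clear decrease and will size the groups in the usual way. The primary analysis will report the injured mean minus the sham mean, using one value per mouse, with a Welch 95% confidence interval.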